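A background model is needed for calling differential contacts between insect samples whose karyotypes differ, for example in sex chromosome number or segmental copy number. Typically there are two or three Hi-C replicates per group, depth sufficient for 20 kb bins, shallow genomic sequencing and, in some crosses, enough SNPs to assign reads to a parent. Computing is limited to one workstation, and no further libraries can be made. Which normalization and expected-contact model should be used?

I would use a negative binomial model on raw counts, with offsets for bin visibility and a distance-decay curve fitted separately for each sample, chromosome arm and large copy-number segment. Balancing alone corrects coverage, but copy number can also change the curve's shape. This matters especially in flies and other Diptera, where contacts between paired homologs count as cis and a single-copy region has no partner. There, expect somewhat shallower decay on a lone chromosome, probably because it is more flexible, so a shared curve can give false mid- and long-range gains even at matched coverage. Short single-copy segments may do the same, but check their curves.

Call copy number from the genomic reads in 50–100 kb windows. Apply one mask across samples for poor mappability, low coverage and breakpoints, and exclude pairs whose separation is changed by a rearrangement. Balance cis contacts at 20 kb with cooler, ignoring the first two diagonals, then calculate smoothed regional expecteds with cooltools. For segments below roughly 1 Mb, pool regions with similar copy number and chromatin state, and treat calls as provisional.

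In edgeR, use the log of each pixel's expected raw count as its offset: the balanced expected divided by the product of the two bin weights. Test out to 1–2 Mb, keep pixels averaging at least five to ten counts, and use robust quasi-likelihood tests at 5% FDR, including batch where possible. Processing one arm at a time fits on a workstation, but pool the P values before correction. Report decay differences separately, because this model deliberately removes them.

Where SNPs allow, check hits on the same parental chromosome, probably at 50–100 kb. Keep separate expecteds there too, since phasing removes contacts between homologs but cannot undo pairing's effect on how each copy folds. For regions with matching karyotypes, multiHiCcompare is a convenient alternative. If dosage itself interests you, use a normalization that preserves it, such as LOIC.

Before trusting the calls, plot fold changes against distance and copy number. Both trends should be flat, and a whole segment changing in one direction suggests a misfitted background.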